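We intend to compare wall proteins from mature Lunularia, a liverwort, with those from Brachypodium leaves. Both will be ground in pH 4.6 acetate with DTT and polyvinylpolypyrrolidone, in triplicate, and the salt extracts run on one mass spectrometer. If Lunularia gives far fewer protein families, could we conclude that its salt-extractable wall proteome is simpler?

Your comparison assumes that identical handling preserves both samples equally. When a stabilizer is barely active, however, each sample's own chemistry decides how much survives, and unequal damage looks like a biological difference.

DTT is probably a poor stabilizer at your pH. Brachypodium extracts cleanly anyway, but Marchantia, with similar total phenolics, browns heavily, and oxidized phenolics can bind proteins and obstruct their identification. If its relative Lunularia does likewise, which needs checking, you would undercount the liverwort's families. A short list alone would not establish simplicity.

Prepare Lunularia with and without 10 mM TCEP, the acid-compatible reductant that limits browning in Marchantia. Keep 20 mM DTT and the polyvinylpolypyrrolidone in both buffers, and reset each to pH 4.6. Add TCEP before grinding, because gel filtration fails to decolour Marchantia extracts afterwards. If it gives paler extracts with reproducible bands, base your comparison on preparations made that way.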